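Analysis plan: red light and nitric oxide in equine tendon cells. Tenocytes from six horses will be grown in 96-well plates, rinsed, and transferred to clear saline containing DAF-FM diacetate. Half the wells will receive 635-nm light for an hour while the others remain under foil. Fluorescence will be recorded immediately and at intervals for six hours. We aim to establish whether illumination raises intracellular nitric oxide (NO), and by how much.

These readings come from cells that lost their usual fuel when the medium was rinsed away, so they reflect the saline's contents as well as the light. Red light can raise the signal by roughly 15% with pyruvate, leave it unchanged without substrate, and lower it by roughly a fifth with succinate. A comparison in saline alone could therefore miss a real response.

The primary condition will be Dulbecco's phosphate-buffered saline with 8 mM sodium pyruvate and 5 µM dye at 37°C. A pilot will compare this with substrate-free buffer and any other proposed fuel, each with covered shams on the same plate. Those expectations derive from one retinal cell line, wavelength and probe, so our pilot in the matching buffer will determine the predicted direction and final sample size.

For each horse, buffer and time, we will calculate 100 × (exposed − sham)/sham. Buffers will never be pooled. Raw fluorescence will accompany percentages, which low baselines inflate. An NO scavenger and illuminated cell-free dye will test specificity.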